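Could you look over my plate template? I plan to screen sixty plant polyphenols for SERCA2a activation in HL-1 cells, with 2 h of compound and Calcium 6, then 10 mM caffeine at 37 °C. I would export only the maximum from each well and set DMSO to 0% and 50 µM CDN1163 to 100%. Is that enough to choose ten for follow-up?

Export the whole trace and change the scale. With your protocol, CDN1163 makes the signal last longer as well as rise higher. Half-decay grows with concentration, from a few seconds to close to a minute, so expect a long tail at 50 µM. Maxima alone would make that response look equivalent to a brief one of the same height.

Take a 10 s baseline, then follow the caffeine response for 3 min at 2 s intervals. Subtract baseline from peak and divide by the average for your 0.1% DMSO wells. In the next column, enter how long each signal takes to lose half of that rise.

Put vehicle and 1, 5, 20 and 50 µM CDN1163 on the first plate. If you want a reference for height alone, a lower dose is the first thing to try, but it qualifies only if the peak rises while decay stays near vehicle.

Choose your ten by their increase over DMSO, including any slow ones, and confirm them by NADH-coupled ATPase assay on cardiac microsomes.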